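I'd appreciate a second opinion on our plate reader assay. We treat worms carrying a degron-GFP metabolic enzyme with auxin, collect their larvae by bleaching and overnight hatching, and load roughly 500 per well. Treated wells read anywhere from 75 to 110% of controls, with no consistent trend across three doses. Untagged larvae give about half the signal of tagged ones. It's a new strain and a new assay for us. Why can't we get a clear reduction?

My best bet is that the assay is too noisy to show the reduction. With half your signal being background, a 50% depletion would read as 75% of control, and a 20% loading error could hide most of that. You also don't yet know that the strain depletes, so I'd consider these in order:

1. Background and loading may dominate. Wash away bacteria and bleach debris, use 0.01% Triton X-100 to stop larvae sticking, and load 2,000 or more per well in black plates. Count each sample, subtract matched untagged wells, and check linearity with a dilution series.
2. The larvae may have replaced the protein. Embryonic expression can erase maternal depletion before you read. Measure right at hatching, or hatch in auxin with somatic TIR1 if you want sustained depletion.
3. The mothers may not be depleting. Confirm that TIR1 is expressed in the germline, and treat from L4 with fresh 1 to 4 mM IAA, or 5 µM 5-Ph-IAA for TIR1(F74G). If hatchlings stay bright with a gld-1 driver, try sun-1, which also acts in early embryos and may work where more auxin doesn't.

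Before another plate, image treated, untreated and untagged mothers, early embryos and about 30 L1s each at fixed exposure. Dim treated L1s implicate the reader, dim embryos with bright L1s mean resynthesis, and unchanged oocytes mean failed maternal depletion.

If the reduction is real but modest, stay with microscopy or use an anti-GFP western. For a drop of only 10 to 15%, compare background-subtracted fluorescence per body area in about 100 hatchlings per condition.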